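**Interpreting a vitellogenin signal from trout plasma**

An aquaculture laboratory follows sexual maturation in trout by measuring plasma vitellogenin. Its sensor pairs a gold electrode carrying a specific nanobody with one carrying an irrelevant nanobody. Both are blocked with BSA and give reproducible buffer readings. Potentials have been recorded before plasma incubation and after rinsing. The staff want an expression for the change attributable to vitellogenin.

Each recorded shift combines shared drift, D, with a surface-dependent response to protein contact, P. The sensing electrode also contributes binding, B:

ΔE(sensing) = B + D + P(sensing)

ΔE(control) = D + P(control)

The difference is therefore B + P(sensing) − P(control).

In protein-free buffer both P terms vanish, making subtraction appear reliable. After plasma they can be substantial, despite BSA and even when the proteins rinse off. They need not cancel, because different nanobody surfaces can shift opposite ways. With B of order ten millivolts, a few millivolts matter.

Recovering B thus calls for making both P terms small. Estimate them by exposing each electrode to vitellogenin-free plasma. If the shifts exceed blank variation, immerse both electrode types in 10 nM lysozyme in 1× PBS at 4 °C overnight. Rinse in 1× PBS, equilibrate for 15 minutes in blank sample buffer, then rinse and establish baselines in 0.001× PBS.

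This remedy is empirical and narrowly tested. Repeat the plasma challenge, and confirm that vitellogenin standards move only the sensing electrode before equating the difference with B.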